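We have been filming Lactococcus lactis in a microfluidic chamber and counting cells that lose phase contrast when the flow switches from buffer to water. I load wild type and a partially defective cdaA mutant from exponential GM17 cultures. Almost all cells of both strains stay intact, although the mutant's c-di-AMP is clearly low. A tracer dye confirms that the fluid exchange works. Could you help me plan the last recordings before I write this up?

Writing "no difference in lysis" now could credit the mutant with stability that it owes to GM17. Growth in that broth, in heart infusion or with extra NaCl can protect low-c-di-AMP cells through a buffer rinse. Filming more of the same cultures would only repeat the bias.

Use the remaining sessions to vary what the cells grow in before loading. From GM17 starters, inoculate both strains 1:100 into GY, which is 13.3 g/L glucose, 13.3 g/L yeast extract and 1 mM K2HPO4, with no NaCl added. Load at about OD600 0.5, and allow no recovery period in GM17 on the chip. Record GM17-grown cells for comparison, and mutant grown in GY with 0.05 to 0.2 M NaCl as a rescue control. Start filming before the buffer rinse so that you catch early bursts.

If the defect was masked, the mutant will lyse more than wild type after unsalted GY, and salted growth will narrow the gap. That expectation rests on limited gel evidence, so establish its size in your device using independent cultures.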